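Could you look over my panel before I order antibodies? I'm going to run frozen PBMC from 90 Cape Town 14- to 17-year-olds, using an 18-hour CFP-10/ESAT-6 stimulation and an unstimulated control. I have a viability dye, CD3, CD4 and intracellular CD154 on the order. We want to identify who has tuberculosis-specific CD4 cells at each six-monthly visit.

Add IFN-γ, TNF and IL-2, because your calls should rest on them. In this assay, a majority of South African teenagers who later convert their interferon-gamma release assay (IGRA) already have net CD154 staining, and it isn't significantly higher after conversion. The cytokines are scarce or absent at first, and all increase significantly.

Draw an "any cytokine" gate within CD4 cells and export positive and total counts for both wells. Run the mixture model MIMOSA on them. A visit is positive if its false discovery rate is no more than 0.01 and the peptide well reaches three times the control frequency. That catches around two thirds of new converters and nine tenths of persistently IGRA-positive people.

Keep CD154, recording responses without cytokines separately as unconfirmed in specificity. Its performance isn't the same in every lab, so compare your own IGRA-negative and IGRA-positive donors on both readouts, using simple subtraction as well as the two criteria. Trust it only with a scoring that tells those groups apart. For now, order the three extra antibodies and classify visits on cytokines.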